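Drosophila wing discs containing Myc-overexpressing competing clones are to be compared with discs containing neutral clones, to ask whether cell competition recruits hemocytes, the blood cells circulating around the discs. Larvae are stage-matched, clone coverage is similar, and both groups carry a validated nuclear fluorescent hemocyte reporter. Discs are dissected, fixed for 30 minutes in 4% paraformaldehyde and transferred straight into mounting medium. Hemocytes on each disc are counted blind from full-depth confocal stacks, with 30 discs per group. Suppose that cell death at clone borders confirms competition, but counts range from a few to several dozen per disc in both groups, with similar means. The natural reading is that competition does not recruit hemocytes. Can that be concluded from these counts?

I want to know what a hemocyte on a mounted disc represents. Stage and clone coverage are matched, and border cell death confirms that the stimulus was present. A validated nuclear reporter, full-depth stacks and blind scoring mean that cells reaching the slide should be counted fairly. That leaves how they got there.

In the larva, some hemocytes are attached to the disc, while many others circulate around it. Dissection spills those circulating cells into the drop, where they can settle on the disc and stick. The disc then goes into fixative with a film of that liquid, and paraformaldehyde can crosslink the passengers in place. It is mounted without a rinse, so no step is designed to remove them. They carry the same reporter as recruited cells. My count is therefore resident cells plus any recruits plus carryover, minus whatever handling knocked off.

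Would equal carryover simply cancel? It would in the expected difference, but its variance would remain. A range from a few to several dozen in both groups fits variable carryover, although it doesn't prove it. If the standard deviation is around 12, then 30 discs per group give a 95% interval on the difference of about six cells either way. A rise from three truly associated hemocytes to six would be a doubling, yet I could easily miss it. Nor would totals reveal resident cells moving to clone borders.

Rinsing before fixation should reduce the background, but could also strip real recruits, so I would want positional evidence too.

I can't conclude from these counts that competition fails to recruit hemocytes, only that no large change in the total was detected. I would repeat the comparison with a gentle, standardized rinse before fixation, and score hemocytes blind for contact with clone borders, normalized to border length.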